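An assumption that is locked into a model sends its errors into the results. Surgeons' microscopes can map a glowing tumour marker, but lamp light leaks into the measurement. If the software disallows the rising background that this creates, marker estimates become less certain, and faint ones probably read low.

Materials scientists infer viscosity from how quickly a polymer film smooths itself. If they assume that it grips a surface on which it really slides, they get a convincing curve and far too low a viscosity.

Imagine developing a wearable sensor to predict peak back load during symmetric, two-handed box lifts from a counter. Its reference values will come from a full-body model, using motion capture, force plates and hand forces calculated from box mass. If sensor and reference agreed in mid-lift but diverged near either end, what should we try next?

Before rebuilding the sensor, examine what is locked into the reference. The counter's support is disallowed, much as leakage and sliding were. Weight really changes hands gradually, so the modelled spine carries too much, and a good sensor could be rejected.

Mass-based hand forces can mislead in the opening and closing quarters of a lift, raising peaks by up to roughly 25% and nudging them towards pickup or placement. Because laboratories disagree, check first. Plot the vertical pelvis residual, the fictitious force that keeps the model balanced, and see whether its maximum exceeds 5% of peak net external force. Averaging can bury such spikes. Then record lifts with force-measuring handles, and test the sensor against those peaks.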